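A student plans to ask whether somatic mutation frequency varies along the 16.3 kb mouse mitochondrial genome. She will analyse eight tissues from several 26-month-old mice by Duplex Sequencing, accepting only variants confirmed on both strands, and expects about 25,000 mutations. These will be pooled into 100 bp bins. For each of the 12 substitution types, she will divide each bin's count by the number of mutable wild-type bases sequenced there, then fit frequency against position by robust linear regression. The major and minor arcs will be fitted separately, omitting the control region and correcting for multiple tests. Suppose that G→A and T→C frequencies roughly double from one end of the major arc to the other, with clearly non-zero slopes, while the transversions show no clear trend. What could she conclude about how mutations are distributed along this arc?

Consider what a mitochondrial genome experiences before it is counted. For most of its life it is double-stranded and packed with protein. During replication, however, the parental heavy strand is displaced and waits for light-strand synthesis to cover it. Sequence near the light-strand origin waits briefly, whereas sequence near cytochrome b waits for perhaps an hour. Exposed cytosine and adenine deaminate more readily, and once copied they appear as G→A and T→C on the reference strand. The two rising classes are those this history predicts.

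The molecule then endures dissection, extraction, shearing and end repair, any of which might add damage. A fresh lesion affects only one strand, however, and fails duplex confirmation. End repair can copy some lesions across, but these concentrate at fragment ends scattered around the genome. To create this result, such errors would have to rival the real mutations in number and increase steadily over about 10 kb. Handling offers no plausible way to do that, particularly with the transversions showing no trend.

A mutant molecule may also multiply or be removed during the mouse's life. Expansion of a few clones would produce isolated peaks, which robust regression discounts, while selection would tend to follow genes and codon positions. Neither readily gives a sustained slope in two particular transition classes. Base composition and coverage are already handled by the denominator.

She could conclude that somatic mutations are distributed unevenly along the major arc, with G→A and T→C frequencies forming a roughly twofold gradient in the pooled tissues of these old mice. If the rise runs from the light-strand origin towards the control region, it fits strand-asynchronous replication with deamination of the exposed heavy strand, though it does not prove that mechanism. The transversions show no detectable gradient, with their lower counts leaving room for weak ones.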